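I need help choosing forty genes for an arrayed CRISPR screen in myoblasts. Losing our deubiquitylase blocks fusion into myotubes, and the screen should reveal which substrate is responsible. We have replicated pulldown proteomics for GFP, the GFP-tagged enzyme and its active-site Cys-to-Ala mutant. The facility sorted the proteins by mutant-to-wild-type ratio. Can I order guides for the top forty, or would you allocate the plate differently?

Rebuild the ranking before you order, because the screen cannot find a gene you leave off the plate. Your substrate could be at the very bottom of that spreadsheet. A Cys-to-Ala enzyme can fail to bind a substrate that wild type recovers, probably because free ubiquitin is sitting in its active site.

Ask the facility for each bait versus GFP, called at twofold enrichment and a 5% false discovery rate. Every protein passing either comparison is eligible. Have them restore any rows dropped for missing mutant values, then sort the eligible proteins into mutant-favoured, shared and wild-type-favoured groups after correcting for bait abundance.

How often mutants fail this way is unknown, so let a ubiquitin blot of your pulldowns guide the allocation. If only the mutant shows strong mono- or di-ubiquitin, fill the first wells with consistent wild-type-only binders. If it shows a high-molecular-weight smear, favour mutant-enriched proteins while reserving wells for the other groups.

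Any gene that affects fusion will still need a direct deubiquitylation assay before you call its product a substrate.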